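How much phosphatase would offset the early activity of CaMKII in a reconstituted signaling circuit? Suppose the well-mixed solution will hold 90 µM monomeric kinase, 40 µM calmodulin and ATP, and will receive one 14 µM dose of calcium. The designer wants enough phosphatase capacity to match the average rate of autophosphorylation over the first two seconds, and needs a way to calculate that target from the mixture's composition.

The target is P(2)/2, where P(t) is the concentration phosphorylated by t seconds, so any error in P passes straight into the dose. Calculating fully loaded calmodulin at equilibrium and letting only it bind can make P about 100 times larger than lobe-resolved kinetics does when calcium is limiting. Derive P from the events that produce it.

First, calcium binds. The N-lobe loads and empties quickly, while the C-lobe fills slowly, so give them separate occupancies n and c, each 0, 1 or 2. This defines nine free species M(n,c). With free calcium x, an N-lobe step has net flux

J = kon·x·M(n,c) − koff·M(n+1,c),

and C-lobe steps follow likewise, each with its own constants.

Second, every species can bind free kinase K, making nine complexes B(n,c), with net flux a·K·M(n,c) − d·B(n,c). These also exchange calcium. Each concentration changes by its inflows minus its outflows.

Third, all routes to a complex must have the same free-energy change. Thus, if an ion tightens kinase binding tenfold, kinase must tighten that ion's binding tenfold. Use this constraint and dissociation data to set the rates.

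Fourth, the dose is finite, so

14 µM = x + Σ(n+c)·[M(n,c) + B(n,c)] + calcium in paired and phosphorylated complexes.

Fifth, bound subunits pair and react, giving

dP/dt = Σ k(n,c)·S(n,c),

where S counts unphosphorylated substrate subunits in pairs. Take k as about 1 per second for full loading, and 10 to 20 times less for one loaded lobe.

Integrate the whole system to two seconds. Its lower yield probably reflects how seldom both lobes are full together, though differing constants or calcium accounting could also separate the models widely. For cheaper scans, load each lobe's ions as a pair, which stays within about twofold. Check P(2) against a phosphatase-free measurement, then choose the dose to match P(2)/2.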